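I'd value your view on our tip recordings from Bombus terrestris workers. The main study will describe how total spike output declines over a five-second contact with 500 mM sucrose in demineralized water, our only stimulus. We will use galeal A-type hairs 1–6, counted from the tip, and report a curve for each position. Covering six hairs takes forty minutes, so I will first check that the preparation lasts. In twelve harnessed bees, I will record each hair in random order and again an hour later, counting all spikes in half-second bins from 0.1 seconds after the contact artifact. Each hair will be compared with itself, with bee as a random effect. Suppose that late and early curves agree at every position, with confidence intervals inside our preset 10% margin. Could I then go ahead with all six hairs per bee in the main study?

Your repeat recordings will fall between about sixty and a hundred minutes after the first contact, so the check asks more of the preparation than the main study will. If the bee were tiring or the galea drying enough to matter within forty minutes, you should see it by then. And because your intervals would sit inside a preset margin, the agreement could not be put down to noisy data hiding a large change.

What might one contact leave behind for the next? Sucrose could dry on a hair, adaptation could linger, or the bee could take in a little solution. But the pipette touches one hair at a time and delivers very little, and by the second round every hair has been stimulated itself, as have its neighbours. Matching curves make lasting effects of that exposure unlikely. Any brief effect of one hair on the next is spread across positions by your random order.

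The stimulus can also change while it waits, since evaporation concentrates sucrose at an open pipette tip. To disguise a failing preparation, though, it would have to be consistently stronger in the late round and compensate by the right amount across the time bins at all six positions. That is too much coincidence to plan around.

As for the counts, these hairs contain several neurons, and you would need to separate their spikes to claim that a particular cell adapts. You are describing total output, so counting them all is appropriate. Omitting the first tenth of a second loses the very start of the response, but it does so equally in every recording. You are also testing the same solution, hairs and measurement that you will use later, so the result does not have to stretch to untested conditions.

Given that outcome, I would be confident that the preparation lasts long enough. Yes, go ahead with all six hairs per bee, keeping the order random as in your check.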